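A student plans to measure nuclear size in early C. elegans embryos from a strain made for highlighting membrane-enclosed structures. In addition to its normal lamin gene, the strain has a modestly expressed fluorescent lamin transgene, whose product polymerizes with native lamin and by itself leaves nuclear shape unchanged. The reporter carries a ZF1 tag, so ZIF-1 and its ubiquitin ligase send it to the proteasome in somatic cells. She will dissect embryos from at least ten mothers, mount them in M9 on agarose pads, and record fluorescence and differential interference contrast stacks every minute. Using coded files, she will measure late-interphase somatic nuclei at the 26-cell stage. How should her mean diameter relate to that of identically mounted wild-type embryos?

The first thing to settle is what marks the edge of the nucleus. Fluorescence reports surviving tagged lamin, and by the 26-cell stage ZIF-1 will have removed much of it from somatic cells. A faint or missing rim would therefore look the same whether the nucleus was normal or its lamina was damaged, and choosing only visible rims would favour lineages where degradation began late. Differential interference contrast responds to the refractive boundary between nucleus and cytoplasm, which remains visible without any reporter. She already records that channel and needs it for the unlabelled wild type, so this risk is easily avoided.

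The more serious possibility is that destroying the reporter also removes the native lamin with which it polymerizes. A substantial loss could restrict nuclear growth or distort shape, and the harmlessness of the intact fusion does not exclude that. However, ubiquitin ligases and the proteasome generally remove the marked subunit from a complex while sparing its partners. Native lamin has no ZF1 tag, and the lamina disassembles at each mitosis, when the reporter is most accessible, leaving little opportunity to drag a whole network to destruction. Some loss of directly paired molecules is conceivable, but a modestly expressed reporter should leave most of the native supply intact. Since diameter varies as the cube root of volume, even a 10% volume deficit would reduce it by only about 3%.

I would expect her mean somatic nuclear diameter to be about the same as wild type, despite the loss of fluorescence. She should measure both strains at the nuclear midplane in the differential interference contrast images, matching cell identities and time before envelope breakdown, because nuclei differ among lineages and grow through interphase. If endogenous lamin is spared, as is likely, she will see dim or dark somatic nuclei of normal size alongside a bright germline nucleus.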